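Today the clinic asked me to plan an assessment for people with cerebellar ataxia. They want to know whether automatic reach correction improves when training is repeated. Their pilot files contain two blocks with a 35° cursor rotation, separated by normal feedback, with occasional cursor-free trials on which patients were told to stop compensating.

Patients may recall their aiming trick in block two and only partly drop it on request. That could look like improvement even if recalibration declined. I'll avoid the switching by clamping the cursor 15° off target in both blocks, explaining that they should ignore it and reach straight. About ten no-feedback cycles will end each block, with full washout between blocks. Washout feedback itself weakens later adaptation, so before blaming any decline on repetition, I need comparable patients adapting for the first time after equal normal-feedback practice.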